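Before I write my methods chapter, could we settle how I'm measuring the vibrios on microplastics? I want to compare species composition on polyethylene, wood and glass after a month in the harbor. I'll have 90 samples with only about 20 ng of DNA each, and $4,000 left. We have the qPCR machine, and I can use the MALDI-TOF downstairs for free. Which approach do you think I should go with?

I'd use Vibrio-targeted hsp60 amplicon sequencing, which separates species far better than 16S and needs little DNA. Ninety samples plus controls fit one MiSeq 2 × 300 run, probably $2,500 to $3,500 with in-house library preparation, but get a quote.

Use about 2 ng per PCR, and include extraction blanks and a mock community of counted cells. Read shares can overstate V. cholerae and V. vulnificus, so check the mock before calling either dominant on a surface. First run total Vibrio qPCR, normalized to surface area, since little of your DNA may be Vibrio. Then test the hsp60 PCR on a few samples per material.

If you'll have fresh biofilm, plate some on TCBS and identify colonies by MALDI-TOF as a cross-check. That's also your fallback if amplification is poor, though it misses nonculturable cells and confuses close relatives. Collect harbor water too, to see which species each surface enriches.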